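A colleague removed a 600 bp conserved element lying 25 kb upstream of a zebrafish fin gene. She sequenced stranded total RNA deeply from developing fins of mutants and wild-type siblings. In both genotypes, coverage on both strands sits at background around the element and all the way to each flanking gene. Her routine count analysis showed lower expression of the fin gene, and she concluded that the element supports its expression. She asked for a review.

Reading a neighbor's counts as evidence of regulation can mislead when a deletion removes a terminator and a surviving promoter sends RNA into that neighbor. That would leave a trail of mutant coverage leading from the deletion to the gene. Her deep, stranded data from the relevant tissue show only background there, and no wild-type transcript enters the element to begin with.

The standard analysis is therefore appropriate. She should report the fold change with its uncertainty and keep her conclusion that the element contributes to the fin gene's expression.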